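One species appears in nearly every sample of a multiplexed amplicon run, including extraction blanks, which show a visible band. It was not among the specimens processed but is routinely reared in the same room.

The likeliest explanation is that DNA from the reared species is getting in before or during PCR. Barcode misassignment cannot put a band in a blank, although primer dimer can, so check that it is full size.

The possible routes, likeliest first, are these:

1. Debris from the colony is reaching tubes, tools or specimens during extraction. Move extraction and PCR setup to another room, clean with fresh 10% bleach followed by water, and use filter tips.
2. A shared reagent is contaminated. Replace opened buffers, water and working primers with single-use aliquots.
3. Old amplicons are carrying over, if anyone has amplified this species before. Keep pre-PCR and post-PCR equipment separate.

To tell them apart, run no-template controls with old and fresh PCR reagents, plus extraction blanks with old and fresh buffers, all prepared in a clean room. Add a tube of water left open at the usual bench. Whichever amplifies points to the source. If everything does, try borrowed pipettes and new primer stocks.

For this run, exclude that species and keep identifications supported by a strong, separate consensus. Treat community proportions cautiously, and re-extract samples dominated by the contaminant, since cleaning cannot rescue those extracts. Next time, sequence the blanks again and do molecular work before tending the colony.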